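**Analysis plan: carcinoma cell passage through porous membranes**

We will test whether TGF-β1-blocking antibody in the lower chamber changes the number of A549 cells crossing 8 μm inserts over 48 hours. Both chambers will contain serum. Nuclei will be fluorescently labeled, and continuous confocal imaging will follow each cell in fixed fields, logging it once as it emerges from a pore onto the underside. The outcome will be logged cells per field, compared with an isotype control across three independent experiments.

Underside data arise as cells pass through pores and appear on the lower face of the membrane. When that face is stained only at the end, the count represents the cells that arrived and remained. In long assays with serum on both sides, human carcinoma cells drop from it into the lower well. TGF-β1 blockade raises the number on the well floor, sometimes with no change in the final underside count, so endpoint staining needs an accompanying floor count.

In this study, each cell enters the tally at the moment it emerges. It stays in the tally whether it later holds on, falls, dies or divides. An increase in crossing is recorded directly, and a change in anchoring or in growth on the floor cannot remove or add an entry. The underside record therefore answers the question as posed.

We will average logged crossings per field within each group and experiment, then report the antibody-minus-control difference with its confidence interval, using experiments as replicates. Similar totals will be reported as no detectable change in crossing.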